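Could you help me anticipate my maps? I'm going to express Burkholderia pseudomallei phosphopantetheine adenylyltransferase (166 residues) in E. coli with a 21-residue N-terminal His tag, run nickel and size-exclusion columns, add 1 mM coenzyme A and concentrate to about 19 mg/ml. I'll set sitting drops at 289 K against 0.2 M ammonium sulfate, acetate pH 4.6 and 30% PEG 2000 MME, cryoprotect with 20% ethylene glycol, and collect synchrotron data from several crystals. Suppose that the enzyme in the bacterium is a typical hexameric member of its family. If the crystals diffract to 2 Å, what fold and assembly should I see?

At 166 residues, your protein is the usual size for a bacterial phosphopantetheine adenylyltransferase, which is a single domain belonging to the nucleotidyltransferase α/β phosphodiesterase superfamily. A homologue such as the E. coli enzyme, or a predicted model, should solve it readily by molecular replacement.

The one thing I would weigh is whether the tag or the pH 4.6 reservoir could give you a different assembly from the one in the cell. Either would have to disrupt extensive subunit interfaces. A flexible terminal tag normally trails into solvent, and members of this family commonly remain hexameric in acidic, sulfate-containing crystallization conditions. Your protein is also at roughly 1 mM in subunits, which strongly favours association. I would expect neither to change the assembly, and your size-exclusion peak should correspond to roughly 125 kDa for six tagged chains.

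The asymmetric unit may hold only one, two or three chains if the particle's axes coincide with crystallographic ones, so generate the symmetry mates before reading off the oligomer. At 2 Å, you should be able to trace nearly all of the native chain and place most side chains, while the tag, the last few residues and perhaps a surface loop will be weak or absent. Look for the conserved T/HxGH motif at the start of the first helix, lining the nucleotide pocket. Any density for coenzyme A should lie in that cleft, although it may be only partly ordered, and sulfate may occupy phosphate sites.

You should see a Rossmann-like dinucleotide-binding fold in each subunit, with a five-stranded parallel β-sheet in the order 3-2-1-4-5, flanked by α-helices and followed by a helical C-terminal region. Six subunits will form a dimer of trimers with 32 (D3) symmetry, with the active sites facing a solvent channel along the threefold axis.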